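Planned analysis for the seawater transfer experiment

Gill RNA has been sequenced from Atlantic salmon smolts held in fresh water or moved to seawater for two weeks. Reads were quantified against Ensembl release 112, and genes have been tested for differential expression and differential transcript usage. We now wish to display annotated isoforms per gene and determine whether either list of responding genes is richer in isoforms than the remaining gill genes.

A count of ten will be read as "ten or more". This release stops there, apparently for technical reasons, although the cause is unconfirmed. Taking ten as exact could mask differences between lists.

We will first verify the endpoint by tabulating distinct transcripts for all annotated genes, consulting salmon long reads, where available, for genes that reach it. Histograms will close with a "10+" bar, accompanied by each set's percentage at ten.

Each list will have a background that passed its own filters, including the two-isoform minimum for usage. That minimum alone can raise the usage list's average.

Means will cover only genes with nine or fewer transcripts, in lists and backgrounds alike, and will be labelled accordingly. This restriction depresses means further and has no proven benefit for bias. Expression and usage testing will still include genes at ten.

Expression-stratified permutation Wilcoxon tests will be run both without those genes and with them sharing the top rank. Conflicting conclusions will be reported as hinging on uncertain counts. We will not infer actual isoform production.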